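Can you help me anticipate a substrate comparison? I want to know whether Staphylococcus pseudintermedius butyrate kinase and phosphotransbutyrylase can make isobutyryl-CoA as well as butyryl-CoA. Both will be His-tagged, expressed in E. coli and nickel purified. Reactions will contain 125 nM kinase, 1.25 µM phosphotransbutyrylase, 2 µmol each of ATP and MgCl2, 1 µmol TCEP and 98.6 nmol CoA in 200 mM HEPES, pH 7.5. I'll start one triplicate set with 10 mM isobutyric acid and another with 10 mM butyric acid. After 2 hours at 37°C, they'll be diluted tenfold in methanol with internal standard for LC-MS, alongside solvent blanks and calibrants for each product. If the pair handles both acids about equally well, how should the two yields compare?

The yields should be similar, each capped by the 98.6 nmol of CoA supplied. Could isobutyryl-CoA appear without your enzymes making it? That would require spontaneous thioester formation or substantial carryover. A free carboxylate does not appreciably acylate CoA in water at pH 7.5, and ATP will not usefully activate it unaided in two hours. Even one bound acyl-CoA per enzyme molecule would contribute only about 1.4 µM, against roughly 100 µM CoA or more if your volume is at most 1 ml. Neither could mimic substantial conversion. If the pair handles both acids equally well, expect an isobutyryl-CoA to butyryl-CoA ratio near one, with each read against its own calibrant.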